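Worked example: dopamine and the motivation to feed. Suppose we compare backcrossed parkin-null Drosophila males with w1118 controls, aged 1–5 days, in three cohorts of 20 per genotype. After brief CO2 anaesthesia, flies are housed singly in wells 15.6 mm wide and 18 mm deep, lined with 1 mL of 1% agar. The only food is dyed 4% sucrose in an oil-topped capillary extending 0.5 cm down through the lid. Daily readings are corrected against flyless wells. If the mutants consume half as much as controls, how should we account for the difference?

Suppose I attributed the halved intake to weaker dopamine-dependent motivation and turned out to be wrong. The flyless wells would have corrected evaporation, backcrossing would have dealt with background, and all three cohorts could have agreed. None of that tells me whether a hungry fly could get to the food.

I need to picture the route. One millilitre of agar in a 15.6 mm well is about 5 mm deep, leaving 13 mm of headroom. The capillary tip therefore hangs about 8 mm above the floor, several body lengths out of reach. A fly must either fly to it or climb the wall, cross the lid upside down, descend the glass and hold on while drinking.

That is easy for w1118, but parkin-null flies have mitochondrial muscle degeneration, abnormal wing posture and impaired flight and climbing, already evident in young adults. Their dopaminergic neuron loss is comparatively modest and develops with age. Could access alone halve intake? The distance is short and they have all day, so many will get there, but the trip must be repeated for successive meals. Half as many successful visits, or a subset of flies that rarely arrives, would be enough, and both are quite plausible. Underfeeding would then weaken them further. Lower activity or smaller bodies could also reduce demand, though I would put access first.

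I would therefore report that the mutants take half as much from an overhead capillary, with motor impairment the leading explanation and motivation unresolved. To separate them, I would offer the same dyed sucrose at floor level, measure intake over a short period, and film approaches and falls at the overhead feeder. If the gap closes with easy access, it was largely physical. If it persists, proboscis extension tests and parkin rescue in muscle versus dopaminergic neurons would be needed before I credited dopamine.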